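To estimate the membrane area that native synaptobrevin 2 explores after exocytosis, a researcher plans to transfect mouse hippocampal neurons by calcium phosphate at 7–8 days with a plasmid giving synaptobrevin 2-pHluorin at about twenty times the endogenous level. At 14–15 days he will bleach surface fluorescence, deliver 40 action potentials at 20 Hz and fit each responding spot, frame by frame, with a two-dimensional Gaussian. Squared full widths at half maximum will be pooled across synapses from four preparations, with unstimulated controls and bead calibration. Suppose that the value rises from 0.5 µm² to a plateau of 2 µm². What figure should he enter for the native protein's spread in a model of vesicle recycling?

I'll start with what the fit gives. Squared width rises by 1.5 µm², and the subtraction removes fixed optical blur and initial source size. Dividing by 5.55 gives about 0.27 µm² of added variance per axis, or a half-maximum disc of roughly 1.2 µm². That describes the tagged protein in these cells, so I need to ask whether native protein would behave alike.

A vesicle normally carries roughly 70 synaptobrevins and about 30 synaptophysins, which help sort them. After fusion, synaptobrevin is also captured by the adaptors AP180 and CALM. These partners are finite, and nothing in the transfection raises their supply twentyfold. Even if they normally had two- or threefold spare capacity, the load would exceed it roughly seven- to tenfold. Nor can a vesicle plausibly hold 1,400 copies, so much of the excess should end up on the plasma membrane and along the axon.

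Bleaching hides that surface pool but does not remove it. The dark molecules still compete for the sites that would catch newly released, fluorescent ones. At a rough diffusion coefficient of 0.1 µm²/s, an uncaptured molecule travels about a micrometre along the axon in five seconds, whereas retrieval takes around ten seconds or more. Delayed capture therefore has time to change the spread substantially. A plateau doesn't reassure me, because bouton geometry, quenching and loss of dim tails can produce one even when binding is saturated. Beads, unstimulated controls and pooling cannot reveal a bias shared by all the transfected cells.

I would enter no native value from this experiment. The 1.5 µm² increase probably overestimates native spread, by a factor these data cannot supply. He should repeat the measurement near endogenous levels, ideally with a knock-in tag or calibrated replacement of the native protein, and check that spread no longer depends on expression. Until then, the model should treat spread as a free parameter.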